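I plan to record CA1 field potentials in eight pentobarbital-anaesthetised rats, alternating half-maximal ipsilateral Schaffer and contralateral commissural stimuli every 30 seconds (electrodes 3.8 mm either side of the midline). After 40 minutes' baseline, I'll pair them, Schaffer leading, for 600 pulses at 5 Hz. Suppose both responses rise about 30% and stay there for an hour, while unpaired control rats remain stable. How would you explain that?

I'll start with where each pulse goes. The electrodes are 7.6 mm apart, so direct current spread is negligible. However, CA3 axons branch to both hemispheres, so a contralateral pulse could travel backwards into Schaffer collaterals that the other electrode also recruits. Could I be counting one input twice? A half-maximal response recruits only a small share of all CA3 axons, so I expect modest overlap. If roughly a tenth of each response were shared, those synapses would have to quadruple in strength to produce the whole 30% rise. That seems unlikely, and an absence of cross-pathway paired-pulse facilitation at about 50 ms would support independence.

Next the volleys reach CA1 dendrites. With a short pairing interval, their depolarisations sum while glutamate is still bound at both sets of synapses. This relieves the magnesium block of NMDA receptors and admits calcium at both, so the leading and following inputs can each strengthen.

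Finally, synaptic current becomes a field potential, which also depends on temperature, anaesthetic depth and electrode position. Drift could raise both responses together, but it would have to reach 30%, begin at pairing and spare the controls, so I dismiss it.

I would read this as associative long-term potentiation of both converging pathways, induced by their two minutes of paired activity and lasting at least an hour. It is probably NMDA receptor dependent, which an antagonist would test. The attribution to timing specifically is firmest if the unpaired rats received the same 600 pulses per pathway, separated in time.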